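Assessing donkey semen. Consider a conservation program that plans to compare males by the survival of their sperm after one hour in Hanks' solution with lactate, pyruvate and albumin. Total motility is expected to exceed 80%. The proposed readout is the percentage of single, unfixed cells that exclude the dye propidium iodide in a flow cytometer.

Begin by testing the readout against motility, since a swimming sperm is necessarily alive. Highly motile stallion sperm in this medium give propidium iodide viabilities roughly 20–30 percentage points beneath their motility. If donkey sperm behave alike, good donors could be marked down.

Take both measurements from one vigorous sample and examine it microscopically. With no deficit and few clumps, retain the assay. With no deficit but many clumps, compare it with the preparation below. With a clear deficit, make that preparation your first attempt at a remedy.

Label one million sperm in 1 mL of Dulbecco's phosphate-buffered saline, containing calcium and magnesium, with 1 µL of LIVE/DEAD fixable red for 30 minutes at room temperature, protected from light. Fix in 2% paraformaldehyde, wash, and expose to 1% Triton X for 10 minutes. Wash and acquire in Accumax, a dissociation solution, scoring dim cells as viable.

A student might ask, "Is that bound to work for donkeys?" No, its success in stallions does not guarantee it. Repeat the motility comparison, and switch if the deficit has all but gone.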